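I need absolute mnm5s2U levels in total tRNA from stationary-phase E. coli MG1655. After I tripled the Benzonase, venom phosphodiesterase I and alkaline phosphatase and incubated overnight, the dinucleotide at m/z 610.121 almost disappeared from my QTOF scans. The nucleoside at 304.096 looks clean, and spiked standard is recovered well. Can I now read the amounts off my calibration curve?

First extract m/z 458.1 ±0.2 over the whole chromatogram. Breaking down that dinucleotide apparently also produces an unidentified species 154 Da above mnm5s2U, which your two ions miss. Your spike bypasses cleavage and cannot expose the shortfall.

Only one laboratory's observations support this, so require matching isotopes, modified-base fragments and absence from an enzyme-only blank. Then divide each of the three areas by its own response factor and add them. Your curve suffices if both extra forms are negligible. If they are substantial and uncalibrated, present its result as a minimum.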